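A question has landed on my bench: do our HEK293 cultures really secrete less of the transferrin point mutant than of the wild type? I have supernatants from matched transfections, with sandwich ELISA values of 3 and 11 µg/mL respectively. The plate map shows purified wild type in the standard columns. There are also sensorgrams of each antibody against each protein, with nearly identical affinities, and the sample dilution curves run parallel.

None of those sensorgrams shows the detector binding transferrin already held by the capture antibody. Being held might reshape the mutant's distant epitope, so a wild-type standard could create this whole gap while leaving the curves parallel.

I need both proteins purified from HEK293, quantified by A280, and titrated together in mock-transfected medium. For the mutant, I'll calculate r = apparent concentration on the wild-type curve / known concentration. If r is constant across dilutions, I can divide the old readings by it. Either way, each gets its own curve before I claim reduced secretion.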